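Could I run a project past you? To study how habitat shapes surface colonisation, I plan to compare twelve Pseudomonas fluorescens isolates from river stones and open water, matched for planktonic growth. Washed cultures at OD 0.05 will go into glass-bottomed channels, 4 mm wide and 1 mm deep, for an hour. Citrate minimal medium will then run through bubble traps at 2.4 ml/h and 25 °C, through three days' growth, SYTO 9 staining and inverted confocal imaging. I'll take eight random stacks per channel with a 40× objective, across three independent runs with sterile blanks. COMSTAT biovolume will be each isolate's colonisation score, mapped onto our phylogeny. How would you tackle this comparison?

Picture what a cell experiences in this channel. At 2.4 ml/h through a cross-section of 4 square millimetres, the mean speed is roughly 0.17 mm per second and the wall shear rate roughly one per second. That renews the medium well, but exerts only about a millipascal on the glass. Because we image from below, the glass is also the floor, so unless the channels are turned over it collects whatever sinks during the first hour and the following three days.

That matters when we compare wild isolates. One that forms clumps could settle and grow in place while barely adhering, and matching planktonic growth does not match settling. Flow continues through staining and imaging, which protects fragile biofilms from draining and bubbles, but also means loose material is never challenged. SYTO 9 and COMSTAT will count it alongside attached cells, and sterile blanks cannot reveal it. An open-water isolate could therefore score well with growth that a river would sweep off a stone.

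The medium deserves a look too, since citrate binds calcium and iron, both of which influence Pseudomonas biofilms. However, it is a reasonable defined carbon source, continuously supplied to every isolate, so it limits how widely we generalise without invalidating the comparison. Pyoverdine fluoresces, but it is poorly excited at the 488 nm used for SYTO 9, and flow removes much of it. The stain also binds extracellular DNA, which is tolerable in a broad measure of colonisation.

I would keep the design and add one step. After taking the planned stacks, we should give every channel the same brief, bubble-free flush, at perhaps fifty times the flow as a rough starting point, then reimage the same positions and map retained biovolume alongside the original score. I am confident the present shear is very low, and moderately concerned that settled growth could distort the habitat comparison.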